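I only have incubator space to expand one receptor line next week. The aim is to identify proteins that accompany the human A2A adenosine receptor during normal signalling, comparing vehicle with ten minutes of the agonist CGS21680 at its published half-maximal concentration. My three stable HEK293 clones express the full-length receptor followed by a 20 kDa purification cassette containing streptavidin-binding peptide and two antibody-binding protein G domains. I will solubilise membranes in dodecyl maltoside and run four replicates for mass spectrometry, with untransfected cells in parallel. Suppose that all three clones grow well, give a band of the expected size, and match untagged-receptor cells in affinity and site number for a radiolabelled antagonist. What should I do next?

Matching antagonist affinity and site number tells me that the tagged receptor folds its binding pocket and is present in the right amount. Together with the band size, that makes gross misfolding, truncation or unequal expression unlikely. But an antagonist binds perfectly well to a receptor that cannot activate Gs, so none of these checks establishes normal signalling.

What separates these clones from the untagged reference is 20 kDa of extra protein on the cytoplasmic tail. The A2A tail is long and flexible, so the cassette may be tolerated, but it sits on the side where G proteins, kinases and scaffolds bind. It could also hold receptor inside the cell, where binding to membrane preparations would still count it. In either case, the mass spectrometry could give a reproducible list of partners for a poorly signalling receptor. Untransfected cells would not expose that, since they only identify background binding.

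The dose has a related weakness. Half-maximal concentration depends on receptor number and coupling efficiency, so the published value could give a small or nearly saturated response in these cells. One functional comparison would settle both questions. Endogenous A2B receptors in HEK293 cells should hardly confuse it, because CGS21680 is very weak at that subtype.

Dodecyl maltoside may strip away transient partners, but vehicle and agonist samples receive the same extraction. That limits coverage and gives me no reason to favour one clone.

Before expanding anything, I would run a small-plate CGS21680 concentration-response assay for cyclic AMP at ten minutes on all three clones, alongside untagged-receptor and untransfected cells. Expand the clone whose basal level, potency and maximum best match the untagged receptor, and use its measured half-maximal concentration. If none is comparable, move or shrink the tag first. I cannot say that the cassette will impair signalling, but I am confident that the present checks could miss it, and that risk justifies a day's assay.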